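**Handout: The time before a sample is stable**

Collecting a specimen does not stop its chemistry. Until reactions are halted, starting molecules decline and their products accumulate.

Consider mouse blood left on ice for a couple of hours. Plasma arginine can plunge while ornithine climbs, probably because the enzyme arginase is still working. Tubes are affected unevenly, so no fixed correction is reliable.

Consider also thawed, unfixed human brain, soaked in metal salts to reveal its neurons. At the customary warm temperatures it digests itself, probably before the stain arrives, and few cells show. Ice water slows the decay. Both results reflect the wait as well as the specimen.

**Exercise**

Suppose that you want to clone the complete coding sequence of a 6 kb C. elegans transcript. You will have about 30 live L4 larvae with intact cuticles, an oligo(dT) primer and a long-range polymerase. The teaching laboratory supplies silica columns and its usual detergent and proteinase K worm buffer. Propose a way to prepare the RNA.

**Solution**

Any method that opens a barrier gradually leaves the contents free to react in the meantime. Here, digesting the cuticle resembles the stain's slow advance, and worm nucleases probably act as arginase is thought to. One break between the tail and the start codon makes a transcript useless for this cloning, so you might wrongly decide that the long form is absent. Chilling helps the brain, but the supported remedy for worms is rapid breakage.

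Warm proteinase K lysis substantially degrades worm RNA with no drop in yield, even if you shear afterwards. Bead-milling intact worms recovers about the same quantity in essentially perfect condition.

Pilot the following on three spare pools. Add washed worms to 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill at once at 20–30 Hz for 2 minutes, reverse the rack and repeat. Spin for 3 minutes, mix the supernatant with an equal volume of 70% ethanol, and column-purify. Proceed when electrophoresis gives an RNA Quality Number of at least 8.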